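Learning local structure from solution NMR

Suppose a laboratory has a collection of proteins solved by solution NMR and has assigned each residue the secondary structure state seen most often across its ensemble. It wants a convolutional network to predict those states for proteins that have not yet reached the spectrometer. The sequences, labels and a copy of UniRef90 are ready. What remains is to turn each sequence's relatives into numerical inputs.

Run two PSI-BLAST rounds, save the profile built from each round's hits, and join their raw log-odds into 40 features per residue. The traditional choice, round 3 alone, can cost one or two percentage points of accuracy, and further rounds tend to cost more. Iteration recruits distant relatives whose local structure may differ, probably blurring the description of the query. Omitting the usual sigmoid may also help slightly, since it flattens strong scores. Findings vary between laboratories, so compare the joined profiles with single rounds, and raw with transformed scores, on validation proteins.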